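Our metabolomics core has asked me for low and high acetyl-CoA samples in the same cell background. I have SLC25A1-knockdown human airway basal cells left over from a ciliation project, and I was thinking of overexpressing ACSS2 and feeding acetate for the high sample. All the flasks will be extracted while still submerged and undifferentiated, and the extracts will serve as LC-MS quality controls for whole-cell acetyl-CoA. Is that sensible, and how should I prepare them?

Your cells will be extracted before they differentiate, so the only thing that has to change is total acetyl-CoA. ACSS2 with acetate causes trouble when it is asked to replace the citrate supply during ciliated differentiation, where it can deepen the defect. No fate decision is involved here, and the instrument detects the same molecule whichever enzyme made it. Go ahead as planned.

1. Transduce one set of flasks with ACSS2 and another with empty vector, and confirm expression by immunoblot.
2. Look up the acetate content of your medium. Supplement the high set if there is little, but expect no gain if it already holds around 2 mM.
3. Harvest both sets at similar density and at the same interval after feeding. Quench quickly and keep everything cold, since acetyl-CoA degrades readily.
4. Run a small pilot with an isotope-labelled internal standard. Check that the two levels are clearly separated and lie within the calibration range.
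5. Scale up, pool each level separately, and store single-use aliquots at −80 °C. Include both in every batch and monitor their stability.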